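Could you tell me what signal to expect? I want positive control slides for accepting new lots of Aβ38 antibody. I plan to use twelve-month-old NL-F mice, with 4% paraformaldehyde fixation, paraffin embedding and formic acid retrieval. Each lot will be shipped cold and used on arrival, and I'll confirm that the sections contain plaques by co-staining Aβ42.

Antibody decay in storage is hardly a concern when you use each lot on arrival. However, you are counting on a target surviving a rough preparation because its neighbour does. Components of one structure needn't be equally well preserved, so a sturdy marker can make a compromised specimen look intact.

Your sturdy marker is Aβ42, which changes little with fixative. Aβ38 is more vulnerable, possibly because paraformaldehyde secures rapidly formed mouse plaques too weakly for the acid. Expect clear Aβ42 with perhaps no Aβ38, which could make you reject a good lot.

In NL-F brain, Aβ38 can be undetectable after paraformaldehyde yet visible after Bouin's fluid, so make your control blocks with Bouin's. Mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1, remembering that dry picric acid is explosive. Fix for one day straight after saline perfusion. Before judging any new lot, compare the two fixatives on opposite hemispheres of a few mice, using an antibody you already trust.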